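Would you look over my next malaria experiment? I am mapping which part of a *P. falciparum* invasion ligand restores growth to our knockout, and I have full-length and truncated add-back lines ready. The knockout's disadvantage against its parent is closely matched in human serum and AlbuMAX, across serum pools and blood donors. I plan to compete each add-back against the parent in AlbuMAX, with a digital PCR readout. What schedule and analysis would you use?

Your AlbuMAX plan is sound. With invasion genes, I first ask whether the cost is known in only one supplement, because AlbuMAX can conceal a defect that is substantial in serum. You already know that your knockout behaves alike in both, so routine medium can serve for this follow-up.

Set up the full-length line, each truncation and the original knockout against the parent, using one AlbuMAX lot and shared erythrocytes. Start replicate wells with equal numbers of synchronized rings at 1% total parasitemia and 5% hematocrit. Change the medium daily, cut back regularly to 1%, and take DNA on day zero and every 48 hours for seven or eight cycles.

Check the PCR against known DNA mixtures. Then fit the natural log of the edited-to-parent ratio against cycle for each well, leaving out readings beyond the reliable range. Reverse the sign of the slope to obtain the cost. A construct that rescues should resemble the full-length control, while one that fails should resemble the knockout. State the medium when you report the values.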